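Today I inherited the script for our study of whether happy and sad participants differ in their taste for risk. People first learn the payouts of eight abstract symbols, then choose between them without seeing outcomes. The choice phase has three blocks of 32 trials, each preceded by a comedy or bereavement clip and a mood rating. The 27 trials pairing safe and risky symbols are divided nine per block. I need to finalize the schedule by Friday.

The even split assumes that renewing the mood renews its hold on choices, and I cannot count on that. The third clip may move ratings as much as the first while barely changing which symbol people pick.

If each block retains a fraction λ of the previous block's effect, this schedule preserves R = (1 + λ + λ²)/3. Planning values of 0.7 and 0.45 give 0.73 and 0.55. Since recruitment scales roughly as 1/R², I would need about two to three times as many people.

I will therefore put all 27 safe-versus-risky trials in block one, leaving five places for necessary fillers. The other comparisons go later, and I accept that they may understate mood effects. I will preregister the first-block group contrast as primary.

These retention values are only guides, since the evidence is slim and the cause of the fading is unknown. In the pilot I will repeat some risk pairs late and plot the group gap by block and by position within blocks. A stable gap in choices would justify spreading them out again.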